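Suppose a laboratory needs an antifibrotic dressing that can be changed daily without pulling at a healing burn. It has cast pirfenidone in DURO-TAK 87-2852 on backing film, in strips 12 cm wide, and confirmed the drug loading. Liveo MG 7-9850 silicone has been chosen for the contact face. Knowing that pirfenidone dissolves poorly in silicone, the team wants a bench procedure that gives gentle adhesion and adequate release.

Soft silicone holds to an acrylic matrix much better when it cures there than when it is pressed on afterward. The likely reason is that the liquid wets the surface before crosslinking. Separate curing seems attractive because it spares the drug some heat and keeps inhibitors from the catalyst, but the laminated gel can remain behind at a dressing change. Coat directly, paying most attention to dryness and thickness.

1. Bring a uniform matrix below 1% residual solvent, as a wet or uneven one can compromise the cure. An hour at 80 °C is a reasonable first setting.
2. Tape the cooled strip, drug side up, to flat paper, which resists warping in the oven.
3. Blend equal parts of the two silicone components in a centrifugal mixer, or stir and degas. The pot life is about half an hour at 25 °C.
4. Draw down 15–20 mg/cm² with a knife wider than the strip. Around 10 mg/cm², curing and attachment become unreliable. Poor solubility is no reason by itself to go thinner, and you can expect little difference in pirfenidone release between 10 and 20 mg/cm².
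5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Weigh discs punched with and without silicone, and divide the difference by disc area. Try a gap near 600 µm initially and correct it from these weights, since the coater and underlying layers affect the deposit.
7. Cover the cured surface with low-density polyethylene, then cut to size. A fluorosilicone liner is unnecessary.
8. Stick down and remove trial pieces. Any smearing or transfer means that solvent level, coat weight and cure need checking.

Evidence on how thickness affects release is sparse, so assay content and compare release at two coat weights. Use on patients' wounds also requires validated sterilization and safety testing.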